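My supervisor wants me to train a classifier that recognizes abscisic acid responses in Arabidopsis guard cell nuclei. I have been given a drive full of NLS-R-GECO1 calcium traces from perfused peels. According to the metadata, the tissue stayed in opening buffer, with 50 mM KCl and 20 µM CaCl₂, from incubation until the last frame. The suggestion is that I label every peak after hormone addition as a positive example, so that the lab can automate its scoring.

I cannot trust those labels. Even with that much potassium, 20 µM CaCl₂ can produce nuclear peaks, so my classifier could learn to call buffer activity a hormone response. Both are irregular, which makes filtering unreliable. I will request new peels, opened in complete buffer but moved to the same buffer without CaCl₂ just before the baseline, with hormone delivered in that solution too. Since this effect is documented only narrowly, I also want full-length vehicle runs in both buffers. I will start training once the controls without calcium are flat and hormone-treated cells still respond.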